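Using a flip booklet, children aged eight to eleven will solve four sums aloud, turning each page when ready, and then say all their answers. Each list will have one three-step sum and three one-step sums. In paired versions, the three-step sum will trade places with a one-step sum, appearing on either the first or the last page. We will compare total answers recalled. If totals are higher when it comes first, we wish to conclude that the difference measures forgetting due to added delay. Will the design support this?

The usual analysis compares the two totals and attributes the difference to delay, but the swap also moves the hardest answer. Children of this age recall a long sum's answer worse than a short sum's, even though the sum adds nothing to that answer's wait. The totals will support a conclusion about order, but cannot assign it to delay alone. We will therefore proceed as follows.

1. We will score each response against the answer the child spoke while solving, and retain page-by-page scores.

2. We will compare whole-list totals without adjustment and describe the result as an order effect. Placing the long sum earlier usually helps, although that should not be expected from swapping only the last two sums.

3. We will tabulate own sum length by page and version. On pages one and four, it differs completely between versions. In particular, the first answer has its longer wait only when it comes from a short sum, so a comparison on that page could understate forgetting.

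4. We will estimate the long sum's cost to its own answer on page four, comparing the two versions. No sums follow that page, so they cannot explain a deficit, although the preceding sums differ. A null there will not be taken to clear page one.

5. We will estimate forgetting on pages two and three. These answers come from short sums in both versions, so position and own length already match. For each page, we will subtract recall with the long sum last from recall with it first, and average the differences within each child.

We will report the order effect, the own-answer cost and the matched comparison separately. Our claim about forgetting will rest on pages two and three, stated as the effect of doing the long sum after an answer instead of before it.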